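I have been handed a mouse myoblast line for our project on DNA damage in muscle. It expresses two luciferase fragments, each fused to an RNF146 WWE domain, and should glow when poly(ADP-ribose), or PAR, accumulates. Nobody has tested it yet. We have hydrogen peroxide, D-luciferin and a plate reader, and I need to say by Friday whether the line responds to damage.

Most people would reach for 500 µM peroxide, as for a blot. That could make a good line look dead, because high doses suppress this reporter's light. At 30 minutes, I should expect a rise only from about 12.5 to 50 µM. That window rests on one human cell line, so myoblasts need their own curve.

I will seed 10,000 cells per well in 96-well plates a day ahead, eight wells per condition. They get vehicle or twofold peroxide steps from about 3 to 200 µM for 30 minutes. Then I switch to medium with 150 µg/mL D-luciferin, wait four minutes and read.

I also need matched cells with the nonbinding R163A mutation in the N-terminal fragment's WWE domain. For each line and dose, I divide mean treated light by mean vehicle light. A rising sensor with a flat mutant indicates PAR, while a drop in both indicates interference. I will keep a dose on the rising slope and check that PARP inhibition lowers the signal and PARG inhibition raises it.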